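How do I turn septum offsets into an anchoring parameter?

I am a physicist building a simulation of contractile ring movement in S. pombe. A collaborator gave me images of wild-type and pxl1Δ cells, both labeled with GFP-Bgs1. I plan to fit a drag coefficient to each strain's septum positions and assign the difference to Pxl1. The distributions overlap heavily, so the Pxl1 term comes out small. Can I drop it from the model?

Get measurements from both genotypes with untagged Bgs1, and fit your parameter to those. This matters more than any choice of fitting routine.

GFP-Bgs1 is a modified version of the enzyme that builds the primary septum, and it partially suppresses the sliding and septation defects of pxl1Δ. Partial rescue has also been reported for an rng2 mutant. You cannot treat the label as a constant that subtracts out, because it pulls the mutant distribution toward the center while the wild-type distribution is already there.

The mechanism is unknown. Rings without Pxl1 slide until primary septum appears, so a more active or stable enzyme might shorten the time available for movement. Your fit could mistake that for greater drag.

Ask your collaborator to help with the following:

1. Culture four strains in replicate, covering both genotypes with and without the fusion and matching all other markers. Visualize every strain's septa with Calcofluor White.
2. Extract the cell length L and the shorter septum-to-tip distance d. Convert these to percent offset, 100 × (L/2 − d)/L. Retain the full distribution and the tail fraction above 10%, which should be roughly 0.3 for the untagged deletion and near zero for wild type. Count cells with one septum and with several separately.
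3. Define U as the mutant's tail fraction minus the control's in the untagged pair, and T likewise in the tagged pair. U is your effect size. Report T − U with a confidence interval across replicates, reading a negative value as suppression. Do not borrow a correction factor, because the evidence is limited to one construct.
4. Verify actual sliding with ring-marker movies, taking frames about three minutes apart from spindle appearance. Leave Bgs1 untagged, and validate each marker against the unlabeled mutant.

If the existing images are all you can get, keep the Pxl1 term. Label it as fitted in a GFP-Bgs1 background and probably too small.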